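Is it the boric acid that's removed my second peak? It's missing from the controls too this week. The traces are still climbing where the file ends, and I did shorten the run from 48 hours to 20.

Almost certainly not. The controls have lost the peak too, so the shorter run is the likely cause. If the traces are still climbing at 20 hours, you have probably stopped recording on the way up to the second peak.

To check, overlay this week's controls on an old 48 hour control cut off at 20 hours, with both timed from inoculation and expressed per mL. You should see one of two things:

1. The curves match, and the old second peak comes after 20 hours. In that case the cultures are behaving normally and you only need to go back to 48 hours.
2. This week's controls are running late, and the old second peak came before 20 hours. The run was still too short, but something has also delayed growth. A smaller or older inoculum is the usual reason, particularly if the first peak is late with its shape unchanged. If the rise is also shallower, check the temperature and medium batch.

For the repeat, keep the medium, inoculum and fill volume as they were in the earlier runs, and include at least duplicate controls. Set the recording for 72 hours if you can, then stop once every trace has passed its last peak and settled near baseline. Boric acid may delay the second peak, and a late peak could look like a missing one even at 48 hours. If this week's ampoules are still in the instrument, restart recording now, as you may catch the rest.

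Should the controls still lack the peak after a full run, try fresh medium and a culture from frozen stock, and check the headspace, because later peaks often depend on how much oxygen remains.

You can still use this week's data for lag time, early growth rate and any completed first peak. Report heat only as heat released by 20 hours, since it isn't comparable with your earlier totals.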